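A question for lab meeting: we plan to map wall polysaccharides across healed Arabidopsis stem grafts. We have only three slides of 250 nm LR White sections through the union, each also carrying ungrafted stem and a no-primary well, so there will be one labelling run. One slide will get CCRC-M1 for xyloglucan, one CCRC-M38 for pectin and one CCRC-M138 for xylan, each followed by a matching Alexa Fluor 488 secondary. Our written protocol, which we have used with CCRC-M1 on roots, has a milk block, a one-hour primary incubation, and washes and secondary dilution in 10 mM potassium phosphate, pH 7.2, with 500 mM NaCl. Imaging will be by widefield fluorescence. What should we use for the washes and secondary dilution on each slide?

With one slide per antibody and no second run, I need a specific reason either to keep or to change this buffer. It has worked with CCRC-M1 on roots, and fucosylated xyloglucan should present the same epitope in stems. The uncertainty lies with the other two antibodies.

Phosphate holds the pH, but it also binds calcium, and all that sodium can displace calcium from pectin. That would matter for an antibody such as 2F4, which needs calcium-bridged chains. CCRC-M38, however, recognises unesterified homogalacturonan without needing those bridges. Adding calcium would gain me nothing obvious and could precipitate calcium phosphate on the sections.

Could losing calcium let the pectin itself wash away? In unembedded tissue I might worry, but here the walls are held in resin, so I expect little loss. A pH of 7.2 is also too mild to strip many methyl or acetyl esters within a few hours, making artificial exposure of pectin or xylan epitopes unlikely.

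The 500 mM NaCl suppresses nonspecific electrostatic sticking, and could also weaken real binding to a charged target. That makes CCRC-M38 the most exposed, whereas CCRC-M138 recognises a neutral xylan backbone. Still, antibodies commonly tolerate this much salt, and lowering it would trade a speculative gain for untested background on wounded tissue.

Milk brings calcium, biotin and its own sugars, but detection involves no streptavidin, and those sugars do not resemble these wall epitopes. Alexa Fluor 488 is comfortable at this pH and salinity. Lignin and wound phenolics may glow green, especially where I expect xylan, but changing the washes would not cure that.

I would use 10 mM potassium phosphate, pH 7.2, with 500 mM NaCl for the washes and secondary dilution on all three slides. I would image each no-primary well at matched exposure and confirm labelling in the ungrafted stem before interpreting any gap at the union. I am fairly confident this will work.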